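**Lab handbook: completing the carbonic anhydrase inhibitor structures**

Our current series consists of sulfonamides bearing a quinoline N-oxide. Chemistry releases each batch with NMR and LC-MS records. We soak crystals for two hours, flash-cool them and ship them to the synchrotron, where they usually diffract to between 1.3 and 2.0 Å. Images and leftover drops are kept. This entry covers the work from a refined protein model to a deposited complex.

Treat the oxygen's attachment point as something to be measured. It can move from nitrogen to a ring carbon even in a cold crystal, and batch records cover only the starting material. Steps 1, 3 and 6 matter most.

1. **Calculate a difference map with no ligand or waters in the site.** A water could conceal a relocated oxygen. If the ligand has already been built, use a simulated-annealing omit map to reduce bias.

2. **Place the ring by its outline and sulfonamide substituent.** A flipped pose could otherwise be mistaken for a chemical change.

3. **Identify the atom bearing the oxygen.** After N-oxide refinement, a hole on oxygen paired with a peak 1.2–1.4 Å from an adjacent carbon suggests migration. An unpaired hole suggests loss. Looking only at N–O would confuse the two.

4. **If migration is credible, refine each isomer by the same protocol.** The expected product is the 2-quinolone. Use separate dictionaries, with about 1.30 Å for N–O and 1.24 Å for C=O, because refinement cannot change connectivity. Compare nearby difference peaks, oxygen versus ring B-factors, and partners for the lactam N–H. One atom hardly affects R-free. A mixture requires density at both positions.

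5. **Compare early and late images when completeness allows.** The case for X-rays as the cause is slim, and the frequency is unknown. An increase with dose supports it, but a constant signal could mean fast or prior conversion. Chromatography of leftover drops can help. Intact mass cannot, since the isomers weigh the same.

6. **Deposit the molecule you observe, with a matching chemical definition.** List both the added and modeled compounds so that nobody explains the inhibitor's potency through a migrated oxygen. Keep the N-oxide when oxygen lies on nitrogen. Keep it also when the map cannot decide, and record that limitation.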